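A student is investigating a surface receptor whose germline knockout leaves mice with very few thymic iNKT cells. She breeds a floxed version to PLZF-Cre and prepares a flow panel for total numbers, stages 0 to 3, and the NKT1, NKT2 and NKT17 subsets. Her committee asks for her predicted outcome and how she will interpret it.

**Question 1. Should she predict the germline phenotype?**

She cannot yet justify it. PLZF-Cre can excise slowly, miss cells and leave previously made protein behind. With Il2rb, all her planned readouts can remain normal. That example involves only one allele, and efficient excision, rapid protein turnover or a continuous requirement could still produce a strong defect.

**Question 2. Which measurements should determine her prediction?**

She should establish when the protein disappears. At every stage, she measures deletion with a reporter in the floxed allele or by genotyping sorted cells. She then subtracts background fluorescence from both deleted cells and same-stage controls, and divides the first result by the second. Severe depletion is a reasonable forecast only when most cells are deleted and this ratio approaches zero before the receptor is needed.

**Question 3. Would normal populations show that the receptor is dispensable?**

They would show only that cells tolerate the reduction achieved. Leftover receptor might still signal, or its job might already be done. Nor does the germline defect alone prove a requirement within iNKT cells themselves.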